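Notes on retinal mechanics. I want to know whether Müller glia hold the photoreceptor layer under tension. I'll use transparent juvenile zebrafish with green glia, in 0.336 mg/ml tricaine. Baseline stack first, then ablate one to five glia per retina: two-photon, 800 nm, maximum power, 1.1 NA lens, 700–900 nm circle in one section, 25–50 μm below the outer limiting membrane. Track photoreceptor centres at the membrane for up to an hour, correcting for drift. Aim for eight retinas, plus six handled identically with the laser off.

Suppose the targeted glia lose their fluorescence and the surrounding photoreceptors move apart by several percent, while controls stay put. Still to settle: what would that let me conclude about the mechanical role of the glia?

The first thing I would size up is whether the beam could damage photoreceptors on its way to the glia, since that could also make the layer relax. At 1.1 NA, the two-photon focus is roughly half a micrometre wide and two micrometres deep. At 25 μm from that focus, the beam is tens of micrometres across, so its intensity is roughly ten thousand times lower, and two-photon excitation falls as the square of that. Even a damage zone extending 5–10 μm would stop short of the cells at the membrane. Melanin could cause heating outside the focus, but transparent fish largely remove that concern, and your stacks would show missing photoreceptor profiles.

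Next, the movement might come from injury at the focus, which laser-off controls cannot reproduce. A few percent across a ring roughly 20 μm wide amounts to about a micrometre. A bubble would act within seconds or less, and swelling of a few neighbouring cells should produce displacements that fade steeply over 25–50 μm. Either would need to be conspicuous to explain sustained spreading at the membrane. The glial cell, by contrast, directly connects the target to that plane. Simple bleaching could remove the fluorescence, but it would not move photoreceptors, while the stationary controls argue against drift or anaesthesia as the cause.

You could therefore reasonably conclude that Müller glia bear tension in the plane of the outer limiting membrane and help hold neighbouring photoreceptors together, so that the surrounding cells spread when the glia are removed. This would be a local, qualitative conclusion. It would not give you the force without a stiffness measurement, or tell you whether the glia contract actively or act as passively stretched links.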